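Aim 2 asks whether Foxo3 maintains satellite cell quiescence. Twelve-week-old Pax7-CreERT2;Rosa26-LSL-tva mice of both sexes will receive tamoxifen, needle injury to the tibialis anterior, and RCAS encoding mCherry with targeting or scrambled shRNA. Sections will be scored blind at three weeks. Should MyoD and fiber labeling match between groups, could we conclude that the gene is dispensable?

Reviewer's comment: The delivery procedure itself ends the state being tested. Adapting a system to a tool's preference can push controls as far as the treatment would, leaving no difference to detect. The needle provides RCAS with dividing cells, but drives activation and fusion under both hairpins, so a match could be a false negative.

The applicants may be underrating their vector, which can transduce enough satellite cells without injury when dosed repeatedly. Others have had mixed success, so I request pilot counts of labeled Pax7+ cells. They should omit the needle injury and give concentrated stock by tail vein on days three, four and five after tamoxifen. Three weeks later, labeled control cells should be over 95% Pax7+ and under 5% MyoD+. Only with that baseline should they test for increased MyoD and labeled fibers per labeled single cell.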